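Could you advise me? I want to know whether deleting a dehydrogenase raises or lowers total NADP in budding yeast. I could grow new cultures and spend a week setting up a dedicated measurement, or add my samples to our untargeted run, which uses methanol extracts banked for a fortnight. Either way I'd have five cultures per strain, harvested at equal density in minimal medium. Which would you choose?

Your second option stores fragile molecules alongside everything else from the cell. Such mixtures can keep reacting, and not equally in every sample. In cold binding assays, a shortened protein can vanish from lysate while its full-length version survives, possibly through the proteasome, and so be mistaken for a poor binder.

Your deletion might similarly change how much cofactor survives extraction and banking. In cultured cancer cells, untargeted profiling can give the wrong sign for an NADP change despite replicated controls, probably through decay and interconversion. In yeast that's a suspicion, and I can't say which strain would be flattered.

Take the week. Harvest quickly into cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid, neutralise with ammonium bicarbonate after about three minutes, and quantify NADP+ and NADPH by targeted LC-MS that day. Confirm that so brief an extraction works through the yeast wall. Spike each form separately into the solvent for spare samples of both strains, and look for loss or conversion. Any recovery gap must be well below your effect. Then compare the direction with precursors and pentose phosphate intermediates before reporting it.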